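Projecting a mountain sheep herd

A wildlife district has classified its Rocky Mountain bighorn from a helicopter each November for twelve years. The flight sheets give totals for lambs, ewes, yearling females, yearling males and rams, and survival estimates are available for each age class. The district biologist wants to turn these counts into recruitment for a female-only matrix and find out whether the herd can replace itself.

Despite the yearling columns, lambs per ewe is unreliable, because observers often record an unknown, changing share of yearlings of both sexes as ewes. Applying that diluted ratio only to breeders understates recruitment. Use a denominator that these mistakes cannot alter:

R = lambs / (ewes + all yearlings).

Then calculate female lambs as 0.5 × R × (A + 2Y), with A and Y the modeled adult and yearling females at the lambs' census. Yearling females do not breed, but they count twice to restore the omitted yearling males, assuming surveys encounter both sexes equally.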